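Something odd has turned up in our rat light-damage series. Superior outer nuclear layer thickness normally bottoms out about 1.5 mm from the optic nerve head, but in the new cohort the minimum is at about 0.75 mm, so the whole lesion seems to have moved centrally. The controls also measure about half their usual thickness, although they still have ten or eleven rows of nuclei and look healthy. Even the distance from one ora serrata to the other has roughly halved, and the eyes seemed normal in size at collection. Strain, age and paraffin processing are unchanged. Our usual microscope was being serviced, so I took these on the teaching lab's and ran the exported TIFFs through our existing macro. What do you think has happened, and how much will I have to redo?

This is almost certainly a calibration error, and you probably only need to redo the analysis. Every length has halved while the nuclear rows are unchanged, which is what happens if the macro applies your usual scale to pixels covering twice the distance. A different objective, camera adapter, binning or export size could do it.

1. Photograph a stage micrometer on the teaching microscope with the same objective, camera and export settings, and calculate micrometres per pixel. Use that value, since the factor may not be exactly two.
2. Check whether the macro hard-codes the scale or inherits a global one, and correct it in a copy.
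3. Rerun the original TIFFs, adjusting any pixel-based sampling intervals or size filters. Simply doubling the spreadsheet values could leave your sampling positions mismatched with earlier cohorts.
4. Confirm that control thickness and ora-to-ora length return to normal. The minimum should then land near 1.5 mm.

If you can't reconstruct the settings, image one of these sections on your usual microscope when it returns and derive the factor from the distance between two landmarks. You only need to reimage the series if settings varied unrecorded or the layer boundaries are too poorly resolved. Saving a micrometer image each session will prevent a repeat.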